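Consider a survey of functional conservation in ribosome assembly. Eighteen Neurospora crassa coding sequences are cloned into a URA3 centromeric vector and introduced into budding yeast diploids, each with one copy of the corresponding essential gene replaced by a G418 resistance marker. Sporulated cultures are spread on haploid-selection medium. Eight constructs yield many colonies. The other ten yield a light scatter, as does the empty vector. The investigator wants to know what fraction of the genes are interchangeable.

The scatter on the empty-vector plate matters, because weakly rescued colonies could be lost in such a background. Selection plating can overlook roughly one true replacement in three, and occasionally misses yeast's own gene. Evidence for this rate is limited and laboratories disagree, so tabulate your plating calls beside the results of the following test.

Accept the eight positives once they prove plasmid dependent. For each of the other ten, dissect tetrads alongside native-gene and empty-vector controls, even if the native gene plated well. Grow the spores without selection for about a week. Empty vector permits at most two survivors per tetrad, whereas rescue sometimes permits three or four. Replica-plate every colony, including the tiniest, and count it as rescued if it is G418 resistant, Ura+, and 5-FOA sensitive.

A gene complements when such spores recur, and does so partially when they are consistently smaller than their natively rescued counterparts. A negative requires no rescue after at least twenty tetrads and about fifteen plasmid-bearing wild-type spores. Failure of the native control, or survival of empty-vector deletion spores, leaves the question open.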